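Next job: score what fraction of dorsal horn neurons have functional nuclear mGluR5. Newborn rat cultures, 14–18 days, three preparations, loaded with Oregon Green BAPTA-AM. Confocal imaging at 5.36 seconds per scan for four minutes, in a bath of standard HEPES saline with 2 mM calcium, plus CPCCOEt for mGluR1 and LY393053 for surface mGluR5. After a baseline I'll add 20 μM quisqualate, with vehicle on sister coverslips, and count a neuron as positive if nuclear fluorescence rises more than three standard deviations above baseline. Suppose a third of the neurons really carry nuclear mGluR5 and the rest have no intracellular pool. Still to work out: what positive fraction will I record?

The count depends on nuclear mGluR5 being the only way quisqualate can raise nuclear calcium. Your antagonists cover mGluR1 and surface mGluR5, but quisqualate is also a potent AMPA receptor agonist, active from roughly submicromolar to low micromolar concentrations. At 20 μM it will be near saturation, and practically all dorsal horn neurons of this age carry AMPA receptors. Desensitization leaves a steady current, and even a few tens of picoamps across several hundred megohms gives roughly 10–20 mV of depolarization. Firing, voltage-gated calcium channels, calcium-permeable AMPA receptors and network excitation will then bring in calcium from your 2 mM bath, which will not run out.

The nucleus offers little protection. Calcium passes through nuclear pores and spreads over a few micrometres in roughly a second or less, well within one 5.36-second scan. Quisqualate must meanwhile be transported inside to reach nuclear receptors, probably over tens of seconds or longer, so the unwanted signal arrives first and persists. A rise of a few hundred nanomolar should brighten this high-affinity dye by tens of percent or more, against a threshold of perhaps 5–15%. It may even approach saturation and hide the real response. Vehicle coverslips won't correct this because they receive no AMPA stimulation.

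Noise is a much smaller issue. Across about 40 frames, a single-frame threshold of three standard deviations gives roughly 5% false positives, somewhat more with a short baseline or spontaneous activity.

You will most likely record nearly all healthy neurons as positive, roughly 80–100%, instead of a third. Add an AMPA/kainate antagonist such as NBQX at a concentration shown to suppress this quisqualate dose, ideally with tetrodotoxin and AP5, and require a rise sustained over several frames. Then confirm that the remaining response is abolished by permeable MPEP. That fraction should approach a third, provided quisqualate uptake is adequate.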